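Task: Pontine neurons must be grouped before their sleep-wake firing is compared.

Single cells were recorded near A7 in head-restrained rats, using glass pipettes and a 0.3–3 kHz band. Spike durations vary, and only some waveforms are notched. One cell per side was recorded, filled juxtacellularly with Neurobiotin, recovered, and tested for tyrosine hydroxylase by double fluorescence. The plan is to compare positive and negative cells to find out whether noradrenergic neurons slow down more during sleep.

Group the cells by their staining, as planned. Width and notches cause trouble when transmitter identity has to be inferred from the spike, because durations overlap and noradrenergic cells often lack a notch. In that situation, you would screen for a disproportionately late trough, looking for an onset-to-trough time more than about 1.7 times the onset-to-zero-crossing time. Here, each recorded neuron was itself filled and stained, so no assignment depends on its waveform.

1. Match each filled cell body to its recording, using the side, depth and pipette track. Confirm in the records that the same unit was held throughout recording and filling.
2. Score tyrosine hydroxylase in the filled cell without knowing its firing pattern. Use stained neurons in the same run to verify that the antibody worked, and set aside any cell that cannot be read.
3. Map the cells. Positive neurons within the A7 group count as noradrenergic, and negative neurons form the comparison group. Keep a positive cell even if its spike is narrow or smooth, and leave a negative cell where it is however broad its spike.
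4. Score waking, non-REM and REM sleep from the EEG and muscle signals. Use periods recorded before filling, since the labeling current alters discharge.
5. For every cell, divide the spike count in each state by the time spent in that state. Treat a state that was never sampled as missing.
6. Compare the change from waking to each sleep state between groups. Show individual cells, and account for cells that came from the same rat.

Report the labeling as the basis for identification. You can describe the waveforms alongside it, but an indirect screen gives no reason to overrule direct staining of the recorded neuron.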